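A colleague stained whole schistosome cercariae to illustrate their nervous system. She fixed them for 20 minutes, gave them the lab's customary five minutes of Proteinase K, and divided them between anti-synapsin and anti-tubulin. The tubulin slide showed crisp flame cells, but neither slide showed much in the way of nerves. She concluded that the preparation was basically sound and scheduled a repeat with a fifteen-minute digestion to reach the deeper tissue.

Drop the Proteinase K altogether. Even brief exposure impairs synapsin staining and often wipes out neural tubulin labeling, probably by digesting the epitopes. Flame cells keep their signal, so their brightness cannot vouch for the nerves, and fifteen minutes would likely make matters worse. For synapsin, she should fix fresh cercariae in 4% formaldehyde for 2 hours, rinse, and permeabilize for 20 minutes with 1% SDS in PBS before blocking and staining. The loss from digestion has not been quantified, but a digested aliquot run alongside would let her judge it.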